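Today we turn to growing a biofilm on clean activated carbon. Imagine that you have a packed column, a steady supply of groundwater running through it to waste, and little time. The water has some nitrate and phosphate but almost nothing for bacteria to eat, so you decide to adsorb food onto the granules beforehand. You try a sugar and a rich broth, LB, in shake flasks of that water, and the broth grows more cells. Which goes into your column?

Ask how much water each gram will ever meet. In the flask, it meets one small helping, and cells living on sugar stop when the nitrogen or phosphorus is gone. Broth brings both along. In the column, that gram may meet many litres, while sucrose clings to the carbon and waits. The order can flip, leaving sucrose with several times more biofilm.

So write this down: supply per gram equals concentration times flow times time, divided by dry carbon mass. For 10 mg of substrate carbon, look for roughly 1.2 mg of nitrogen and 0.26 mg of phosphorus over eight days. If you are nowhere near, turn up the flow. Otherwise, shake each gram for a day with 24 mg of sucrose in 50 mL of sterile water, rinse, pack and pump.

Harvest near day eight, because in two months you will see little benefit. We know this from just one groundwater, and it may fail where either element is almost absent. When in doubt, compare your preloads in small flowing columns.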